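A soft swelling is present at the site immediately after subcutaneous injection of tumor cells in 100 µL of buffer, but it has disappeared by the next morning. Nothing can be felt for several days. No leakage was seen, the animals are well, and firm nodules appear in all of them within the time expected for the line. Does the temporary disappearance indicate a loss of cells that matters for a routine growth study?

No, this is the normal course of a subcutaneous injection. The initial swelling is almost entirely buffer, which is absorbed within hours. The cells stay behind, but a million of them occupy only a few microliters, so nothing can be felt until they have multiplied and recruited stroma and vessels. Some injected cells die in any implantation, and that is already built into the usual latency for the line. With no leakage and every animal developing a nodule on schedule, there is no sign of a loss that matters.

Continue as planned, measuring with calipers two or three times a week once the nodules are firm. Record the earlier days as not palpable, and don't use the injection bleb as a baseline volume.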